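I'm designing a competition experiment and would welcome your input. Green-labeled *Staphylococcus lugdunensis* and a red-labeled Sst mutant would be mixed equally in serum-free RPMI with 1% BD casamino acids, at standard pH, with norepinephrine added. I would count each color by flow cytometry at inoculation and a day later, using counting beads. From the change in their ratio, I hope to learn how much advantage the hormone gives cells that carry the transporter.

Expect the parent to pull ahead even if you leave the hormone out. Your medium lets it acquire iron through Sst with no ligand added, and the mutant often cannot grow. Counting cells by color measures that difference just as turbidity would, so the shift in ratio cannot all be assigned to norepinephrine.

Start with the labeled strains in separate cultures and add 0.05% heat-inactivated horse serum. Keeping to a single lot of casamino acids, adjust the serum until neither strain multiplies unaided, both multiply in excess FeCl₃, and 50 µM norepinephrine supports only the parent.

Then run replicate mixtures of washed cells in that medium under the same three conditions. The no-ligand mixture gives your baseline, and the iron mixture will expose any cost of a label or unrelated defect. Use the beads to calculate each strain's count with norepinephrine minus its count without. If the ratio shifts with excess iron, fix the strains first. If it holds steady, report the parent's extra gain over the mutant as the hormone's contribution.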